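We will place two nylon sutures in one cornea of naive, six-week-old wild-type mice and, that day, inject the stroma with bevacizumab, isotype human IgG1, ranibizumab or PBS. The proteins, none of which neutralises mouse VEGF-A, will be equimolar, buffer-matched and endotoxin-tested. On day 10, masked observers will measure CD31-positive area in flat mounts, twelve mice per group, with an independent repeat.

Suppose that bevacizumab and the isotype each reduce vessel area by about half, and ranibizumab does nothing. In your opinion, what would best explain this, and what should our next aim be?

Let's start with what the active proteins share. Bevacizumab and the isotype bind different targets, but both carry a human IgG1 Fc, which ranibizumab lacks. Human IgG1 engages mouse Fc gamma receptors, and macrophages help drive suture-induced vessel growth. Now suppose we blamed Fc and were wrong. What could our controls have missed?

The mice might have made antibodies against the human protein, with that response suppressing the vessels. Ranibizumab is also foreign, but it clears faster and may be less immunogenic, so it controls for this imperfectly. However, these mice are naive, and substantial IgG responses take roughly a week or more, whereas sprouting begins within two or three days. To halve the area by day 10, a late response would have to stop growth abruptly or cause regression, after much of the injected protein had gone. Immune complexes in the cornea would also be more likely to promote inflammation and vessel growth. This explanation is unlikely.

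We might also have missed something in the preparations. Buffer matching and endotoxin testing cover the obvious contaminants, but not aggregates, which cross-link Fc receptors. Two separate products would need enough aggregate to give similar suppression, which is unlikely with well-handled stocks and easily checked by size-exclusion chromatography. Even then, the effect would probably run through Fc.

Our best explanation is therefore that human IgG1 suppresses angiogenesis through its Fc region, independently of VEGF binding. Our next aim should be to establish that Fc is necessary and sufficient, and to identify the receptor, with high-affinity FcγRI the leading candidate. We would compare intact bevacizumab with its Fab, isolated Fc and a full-length variant unable to bind Fc gamma receptors, which also controls for size and persistence. We would then repeat the experiment in Fcgr1-deficient mice and littermates. We expect Fc alone to suppress growth, and disabling Fc or removing its receptor to abolish the effect.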